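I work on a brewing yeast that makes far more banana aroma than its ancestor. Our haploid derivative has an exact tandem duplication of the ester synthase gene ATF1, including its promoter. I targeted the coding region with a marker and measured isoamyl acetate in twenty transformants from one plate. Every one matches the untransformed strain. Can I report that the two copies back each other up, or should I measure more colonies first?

First establish where the marker landed. Your conclusion requires knockouts of each copy, and identical sequence does not guarantee that you recovered both. Twenty colonies could all lack the same minor contributor, and some could be siblings.

Collect about a dozen clones from separate transformations. Amplify from beyond the insertion site to unique upstream DNA to inspect the first copy, and to a primer across the repeat junction to inspect the second. Use product sizes to locate the marker and verify that both repeats survive. If you obtain both knockouts, compare their ester output directly.

If one is absent, change tactics, because further picking may never deliver it. Strong skew is documented at one bacterial locus, and only your mapping can show whether it occurs here. Try anchoring a targeting arm in DNA unique to the untouched position. Also compare reporters with no promoter, the ordinary promoter, and the junction plus that promoter, making sure the strains grow similarly. Reporters can point to the responsible copy, but call its necessity untested until you disrupt it.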